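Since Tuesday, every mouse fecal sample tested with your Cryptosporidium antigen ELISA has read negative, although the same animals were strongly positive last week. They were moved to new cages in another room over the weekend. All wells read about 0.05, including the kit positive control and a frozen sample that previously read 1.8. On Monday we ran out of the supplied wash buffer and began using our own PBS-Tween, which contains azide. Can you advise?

The azide in your wash buffer is almost certainly responsible, because it inhibits the horseradish peroxidase that generates the color. With both the kit control and your frozen positive reading blank, the assay has failed, and the room move can't explain that.

1. Replace the buffer with the supplied wash. Until it arrives, fresh azide-free PBS with 0.05% Tween 20 is a reasonable substitute. Check that your PBS stock has no preservative.
2. Rinse bottles and reservoirs, and thoroughly flush the washer lines. Discard any working reagents made with the azide buffer.
3. Run one fresh strip with the kit controls and your frozen positive, which should return to around 1.8.
4. If it stays blank, mix a little conjugate with substrate in a clean tube. TMB should turn blue within a minute or two. No color means the conjugate or substrate needs replacing. If it does turn blue, check for a missed reagent, the order of additions and the reader setting, normally 450 nm after stopping. If those are right, send us the lot number and raw readings and try a new kit.

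Treat all results since the buffer change as invalid, and continue handling the mice as infected. Once the controls pass, retest the retained samples in fresh wells. The antigen tolerates freezing, so you should be able to recover those time points.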